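## Caterpillar secretions dim the luminol signal

A crude biological extract applied to trigger a hydrogen peroxide (H2O2) burst can also interfere with the assay that measures it. Oral secretions from rice-fed *Mythimna loreyi* caterpillars lower luminol chemiluminescence even at a 1:500 dilution, with no plant tissue present. Rice leaf strips treated with crude secretions can show no detectable rise in H2O2.

A flat trace therefore does not show that the plant failed to respond. The usual water-treated control cannot settle the matter, because it lacks both the stimulus and the interference.

The secretions lower the light with or without added H2O2, so the likely reason is that they quench the signal rather than consume peroxide. That could hide a real burst, although leaf strips may also simply make little H2O2 at this dose.

## Dialyzed secretions for leaf strips

A workable approach is to dialyze the secretions in tubing with a 3.5 kDa cut-off and keep the fraction inside. Apply it at a final dilution of 1:100 to leaf strips rested in sterile water, alongside water-treated strips. Measure before treatment and at one, three and five hours.

These conditions give measurable H2O2 in rice engineered to be highly responsive and distinguish it from ordinary rice, which gives less. The dose is nominally five times the crude 1:500 dose, so how much dialysis itself helps isn't established. Dialysis also removes small molecules that might trigger a response, so your conclusions apply to the high-molecular-weight fraction.

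## Checking for interference without tissue

Add a known amount of H2O2, such as 2 µM, to assay medium (water for leaf strips) with and without your crude or dialyzed secretions at working strength, and read both with luminol after five minutes. Less light with the secretions means that the preparation interferes, whether by quenching or by consuming peroxide.

## When crude secretions are usable

Rice suspension cells (100 mg in 1 mL of medium) give a clear burst with crude secretions at 1:500, enough to distinguish genotypes, so any suppression there is partial. Crude secretions also work when the readout is gene expression by quantitative PCR or, in wounded leaves, metabolites by mass spectrometry. Whether the interference extends to other insects, diets or assay formats isn't established, so run the tissue-free comparison in those cases.

For luminol measurements on rice leaf strips, expect crude *M. loreyi* secretions to lower the signal. Start with the dialyzed fraction at 1:100, and do not treat a flat trace from crude secretions as proof that there was no burst.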